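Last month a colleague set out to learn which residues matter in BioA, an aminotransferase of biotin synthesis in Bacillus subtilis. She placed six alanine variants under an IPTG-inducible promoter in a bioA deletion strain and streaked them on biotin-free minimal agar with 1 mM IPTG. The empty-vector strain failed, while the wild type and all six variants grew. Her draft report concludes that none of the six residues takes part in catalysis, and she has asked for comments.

These plates cannot yet exclude any residue. A cell needs only traces of biotin, so a badly damaged enzyme may supply enough when it is overproduced.

She should repeat the streaks without IPTG and let that plate decide, provided the wild type grows well and the empty vector does not. If the wild type needs inducer, she should titrate upward from zero and use the least that works. Alongside it belong a fully induced plate and a biotin-supplemented viability plate. Only the biotin-free plates should contain avidin, at 0.1 U/mL, to bind stray vitamin.

A variant that grows only with strong induction is a good catalytic candidate, as is one that fails on both selective plates. One that matches the wild type at low expression probably retains its catalytic residues. If all six still grow, she should try weaker expression and recheck the wild type.

Evidence for such rescue is thin and comes from an esterase, but the paired plates will show whether it applies here. Because instability can look the same, she should also assay purified candidates against the wild type at several enzyme concentrations.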